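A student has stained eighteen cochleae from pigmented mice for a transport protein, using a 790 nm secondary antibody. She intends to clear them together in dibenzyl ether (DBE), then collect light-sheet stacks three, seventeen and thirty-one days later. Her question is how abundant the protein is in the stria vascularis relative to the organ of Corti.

The telling detail is that two sessions measure the stria after more than a fortnight in DBE.

**1. If her dye is stable, why does the wait matter?**

Beyond one to two weeks, the stria acquires nonspecific fluorescence at 647 nm and, almost invariably, at 790 nm. It keeps growing and can surpass the staining, inflating her later ratios. Subtracting neighbouring background misses a glow local to the stria, and shuffling the imaging order merely redistributes it.

**2. What should she do instead?**

She should begin dehydrating each group about three days before its session and image within a week of clearing. Otherwise, she can dehydrate in ethanol and clear directly in ethyl cinnamate, which allows several weeks of storage but leaves more pigment, so she must confirm that her target remains visible. Nothing should be rocked, since the organ of Corti can rupture.

**3. How can she verify her schedule?**

The timings are qualitative and come from one strain. She should run matching controls without primary antibody and plot intensity against storage time for each region and channel. A strial rise marks her limit.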